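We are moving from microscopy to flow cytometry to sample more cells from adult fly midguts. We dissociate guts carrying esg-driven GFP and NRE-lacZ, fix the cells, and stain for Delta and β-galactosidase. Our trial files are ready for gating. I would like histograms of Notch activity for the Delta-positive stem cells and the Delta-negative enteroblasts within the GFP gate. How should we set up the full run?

Cross in E(spl)mβ-lacZ in place of NRE-lacZ first. On a cytometer too, NRE-lacZ will miss the stem cells' low Notch activity, and extra events will only define the background more precisely. The mβ reporter is expressed weakly in stem cells and strongly in enteroblasts. Gate single cells by GFP and Delta alone, excluding doublets carefully. Subtract each gate's reporter-free median from its β-galactosidase values, and show the complete histograms. Sensitivity after dissociation needs checking, so run an adult-restricted Notch RNAi sample and confirm that its stem cell histogram falls back to background.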